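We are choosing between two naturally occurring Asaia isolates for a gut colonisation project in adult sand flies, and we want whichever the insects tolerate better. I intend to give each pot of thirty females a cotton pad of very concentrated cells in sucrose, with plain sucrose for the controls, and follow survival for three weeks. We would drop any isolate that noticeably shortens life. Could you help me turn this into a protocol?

The most important change is to add drinking water. As planned, you could discard a harmless isolate because the flies had only a dense suspension to drink. Your controls would look healthy regardless, as their sucrose is also a clean water supply.

This concern comes from limited evidence in adult mosquitoes, where going without water can cost a couple of weeks at most or so with a mild strain, yet only days with a damaging one. The mechanism is unknown, and the effect is not established at low doses. Your own paired pots will show whether it applies to Asaia in sand flies.

Begin by dividing one emergence cohort into six groups: each isolate and the control, with and without water. Use replicate pots and include spares for dissection. Should flies run short, keep the three watered groups.

Every pot gets a pad of 10% sucrose, containing bacteria where appropriate. Watered pots also get a sterile water pad, positioned so that liquid cannot creep between them. Keep it there for the whole run, with a fresh one each day. Change the sugar pads on identical days, and never add clean sugar to exposed pots.

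Next, confirm uptake in both conditions. Between 24 and 48 hours, culture roughly six guts from each group on selective agar. Four or more should be positive in exposed groups, and all controls should be negative. Repeat the counts later to see whether colonisation lasts.

Finally, work out how much water adds to each treatment's median survival by subtracting the unwatered median from the watered one. Model survival with an isolate-by-water interaction, allowing for pot and cohort, and keep the conditions apart in your report.

Rescue at unchanged gut loads points to water stress. Rescue with reduced loads may reflect lower intake or clearance. Excess mortality that remains with water is a much sounder reason to reject an isolate.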